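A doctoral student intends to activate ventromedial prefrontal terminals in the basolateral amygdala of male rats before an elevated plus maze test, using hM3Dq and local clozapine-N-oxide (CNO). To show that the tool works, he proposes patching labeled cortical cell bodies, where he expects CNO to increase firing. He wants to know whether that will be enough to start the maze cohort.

A quick sign-off based on firing could label a partly inhibited pathway as activated.

**1. Why is increased firing insufficient?**

Exciting cell bodies with hM3Dq is sound, but his infusion targets terminals. There, CNO can reduce this projection's evoked currents by about a third in slices. The outcome is not the same in every lab, so he must check it at the synapse himself.

**2. Which recording answers his question?**

He should co-express channelrhodopsin and record light-evoked currents in amygdala slices lacking the cortical cell bodies. Following five stable minutes, he adds 10 μM CNO, averages the final five minutes, and calculates 100 × (CNO − baseline)/baseline. Slices with channelrhodopsin alone are interleaved on an identical schedule. Activation means that currents grow only where hM3Dq is present.

**3. What should he do if controls stay steady while hM3Dq currents shrink?**

He should conclude that the treatment suppresses transmission in his slices, postpone the maze cohort, and begin validating optogenetic terminal stimulation as a possible replacement.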